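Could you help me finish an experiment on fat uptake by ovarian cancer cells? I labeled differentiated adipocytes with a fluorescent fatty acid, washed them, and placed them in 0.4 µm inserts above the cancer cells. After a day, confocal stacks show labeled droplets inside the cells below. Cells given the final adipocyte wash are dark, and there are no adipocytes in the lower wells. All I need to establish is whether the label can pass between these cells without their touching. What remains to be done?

Your design answers the question, so keep it. Inserts can mislead when recipients stay dark, since the pores may hold back large vesicles or lipid droplets and make contact seem necessary. Your recipients took up label across the membrane. That positive result stands, and it fits with adipocytes releasing plenty of fatty acids that travel on albumin.

1. Repeat the assay with independent adipocyte preparations, holding cell numbers, labeling, and timing constant.
2. Retain the final-wash wells to check for leftover dye, and include cancer cells beneath unlabeled adipocytes to measure background.
3. Inspect the lower wells for stray donors each time.
4. Collect confocal stacks at fixed settings, subtract background, and summarize intracellular intensity per cell for each preparation.

If the repeats agree, report that adipocyte-derived label reaches ovarian cancer cells without direct contact. The experiment does not identify the carrier or show that every carrier crosses the membrane, but your claim depends on neither point. You can write it up from the insert data.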